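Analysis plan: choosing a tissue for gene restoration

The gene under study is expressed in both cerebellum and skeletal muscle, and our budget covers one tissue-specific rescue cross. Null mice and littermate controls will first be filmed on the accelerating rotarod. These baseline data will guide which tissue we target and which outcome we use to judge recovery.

Fall latency contains two periods: walking until the first passive rotation, and staying on afterward. Combining them could make poor grip look cerebellar, while discarding the second could leave no deficit to rescue.

We will therefore record first-rotation time, rotation count and fall or cutoff time in every trial, treating trials without rotation as all walking. A walking deficit will provisionally favor cerebellum. A later deficit with fewer rotations will favor muscle only if weight checks and grip testing support weakness, since motivation could also explain it. The affected period will become our rescue outcome.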